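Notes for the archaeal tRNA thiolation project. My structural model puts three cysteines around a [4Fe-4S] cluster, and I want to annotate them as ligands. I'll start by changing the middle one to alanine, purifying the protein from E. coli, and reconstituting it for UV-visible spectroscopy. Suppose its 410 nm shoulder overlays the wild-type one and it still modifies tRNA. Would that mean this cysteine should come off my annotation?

A reconstituted spectrum records whatever iron-sulfur material stays with the protein after I supply an excess and desalt. That could include both filled sites and nonspecific material. In Thermotoga maritima LarE, losing one true ligand roughly halves A410/A280 after aerobic purification, yet reconstitution gives nearly normal absorbance and about two-thirds of the assay signal. I can't assume my enzyme does likewise, but an overlay won't exclude this cysteine.

So I need an earlier measurement. I'll purify mutant and wild type identically, with equal air exposure, and take A410/A280 at once at 100 μM. Then I'll reconstitute them in parallel, desalt and scan again. I'll keep both anoxic and measure tRNA modification against diluted wild type and a reaction without enzyme.

If the mutant still works, I need the other singles, the three doubles and the triple, to see whether activity falls progressively. The triple becomes my candidate negative control, with a folding check and its own reconstitution to show the absorbance without these cysteines. The residue stays on my candidate list while I build that series.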